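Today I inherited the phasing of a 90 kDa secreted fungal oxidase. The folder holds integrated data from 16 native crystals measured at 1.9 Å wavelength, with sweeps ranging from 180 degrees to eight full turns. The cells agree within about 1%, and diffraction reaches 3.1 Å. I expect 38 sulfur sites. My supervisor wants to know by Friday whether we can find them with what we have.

Most people would run AIMLESS and start removing crystals if the anomalous correlation looked poor. But I am chasing differences of about 1%, which residual scaling errors can erase. A flat result might say more about the merge than about the crystals.

I will check that the indexing is consistent and give all 16 unmerged sets to phenix.scale_and_merge, with Friedel mates separate, for local scaling and anomalous weighting. My shortest sweep is a sixteenth of my longest, so the default minimum_datafile_fraction of 0.30 would exclude it. I will use 0.05, after checking the actual observation counts. No crystal goes merely for having zero anomalous correlation.

I would like to see an overall half-set anomalous correlation of roughly 0.6 or better, multiplicity in the hundreds, and I/σ comfortably over 100. These guides rest on one protein, so I will run a conventional merge alongside.

Then I will cut where d″/σ reaches 1.3–1.4 and run up to 10,000 SHELXD trials. My answer on Friday is yes if a distinct high-scoring group appears and density modification confirms it.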